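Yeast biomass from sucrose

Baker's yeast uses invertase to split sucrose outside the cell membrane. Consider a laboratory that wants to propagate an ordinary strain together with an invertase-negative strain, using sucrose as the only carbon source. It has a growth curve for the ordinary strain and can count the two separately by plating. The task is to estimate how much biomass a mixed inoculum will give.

Begin by confirming that the negative strain grows on glucose but poorly alone on sucrose. If so, it depends on sugar released at its partner's expense, and yield cannot safely be read from the producer's curve.

Calculate its starting share as f = DnVn/(DnVn + DpVp), where D and V are the density and volume of non-producers (n) and producers (p). Include any compartments connected by membranes. At equal densities, exchanging compartments that differ fourfold in volume moves f from 0.2 to 0.8. For Bacillus living on protein, that can turn healthy growth into none detectable.

Outcomes differ between organisms, however, so yeast needs its own test. Some fungal mixtures on sucrose catch up with pure producers, taking roughly twice as long, or make more spores.

In one vessel type, cross fractions of 0, 0.2, 0.5 and 0.8 with several sucrose concentrations. Follow every culture to its own plateau, because stopping when pure producers finish confuses delay with loss. Report total biomass alongside the final non-producer fraction divided by its initial value.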